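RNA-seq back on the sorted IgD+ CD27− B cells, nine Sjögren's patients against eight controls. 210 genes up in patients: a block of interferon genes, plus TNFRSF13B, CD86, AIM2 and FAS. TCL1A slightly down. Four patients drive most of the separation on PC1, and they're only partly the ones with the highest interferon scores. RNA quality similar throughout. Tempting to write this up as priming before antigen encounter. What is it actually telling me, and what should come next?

My best bet is a difference in cell composition. TNFRSF13B, AIM2, CD86 and FAS up with TCL1A down suggests memory-like cells, and your gate admits both CD27-negative memory and activated naïve cells. A small excess in four patients could drive PC1 independently of interferon, so you can't yet claim priming.

First check those four for CD27, switched IgG and IgA transcripts, and poor sort purity, which would suggest contamination. ITGAX and TBX21 would point to activated naïve cells. These checks can miss CD27-negative unswitched memory. How much this gate admits is uncertain, often little, so reconstruct every donor's receptors from your reads and compare mutations per sequence. Heavy mutation suggests memory, while one or two changes are inconclusive.

Then stain remaining PBMCs for IgD, CD27, CD45RB (MEM-55), CD21, CD11c, CD38, TACI and CD95, and compare subset frequencies with PC1. Re-sort CD45RB-negative, CD21-positive, CD11c-negative naïve cells, excluding transitionals. If the signature persists and their V genes are unmutated, priming becomes defensible. If it disappears, the expanded subset is your finding.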